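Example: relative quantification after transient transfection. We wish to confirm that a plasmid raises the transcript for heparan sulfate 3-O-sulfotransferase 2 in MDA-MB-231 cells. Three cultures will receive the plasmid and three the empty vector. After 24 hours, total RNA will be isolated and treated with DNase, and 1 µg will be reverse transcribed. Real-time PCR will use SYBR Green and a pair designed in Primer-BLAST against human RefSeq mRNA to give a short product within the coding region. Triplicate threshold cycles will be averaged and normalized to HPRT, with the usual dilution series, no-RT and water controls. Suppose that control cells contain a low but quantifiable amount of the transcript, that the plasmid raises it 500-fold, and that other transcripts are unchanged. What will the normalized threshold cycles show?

I first check that the primers can see the plasmid's transcript. They lie within the coding region, so they should amplify both the endogenous message and an ordinary cDNA insert. A codon-optimized insert could defeat them, but nothing here suggests one.

The same primers will also amplify plasmid DNA, which is abundant after transfection and can partly survive DNase. To shift the answer by even one cycle, it would have to contribute as much template as the overexpressed cDNA. That is unlikely after digestion, and the no-RT control measures it directly. A no-RT signal at least five cycles later than the matching sample means a contribution of about 3% or less.

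The control transcript is quantifiable and HPRT is unchanged, so I have a sound baseline and reference. What remains is arithmetic: with near-perfect doubling, a 500-fold increase corresponds to log2(500), or about 9 cycles.

I expect the normalized threshold cycle, target minus HPRT, to be about 9 cycles lower in the plasmid cultures than in the empty-vector cultures. For illustration, with HPRT at 22 in both, the target might move from 31 to 22, taking ΔCt from 9 to 0. The ΔΔCt of about −9 returns roughly 500-fold and confirms overexpression. If the dilution series shows 90% efficiency, the shift will be nearer 9.7 cycles, and the fold change should be calculated with that efficiency.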